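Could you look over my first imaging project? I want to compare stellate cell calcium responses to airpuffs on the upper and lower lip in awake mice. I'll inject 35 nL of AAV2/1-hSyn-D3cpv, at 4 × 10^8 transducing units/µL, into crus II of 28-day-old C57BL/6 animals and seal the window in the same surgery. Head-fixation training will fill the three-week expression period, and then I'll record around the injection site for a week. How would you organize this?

The three-week wait stands out, because with this vector, dose and region, it outlasts the cells' useful life. Nearby interneurons are ready on days 3–4, and the window closes around day 6. Axons bleb 2–3 days later, and cells die within a further 2–4 days. The damage has been judged by eye, so the proportion you would lose is an open question.

1. Pilot your batch. Inject two or three mice with your dose and two or three with a tenfold dilution. Collect structural stacks every 2–3 days from day 3 to day 31, and compare them for blebs and missing cells. Don't use brightness as a measure of health.
2. Choose from the outcome. If your dose causes no damage, keep your calendar. If only the dilution stays healthy and is bright enough, use it. Otherwise, follow the remaining steps.
3. Give 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the virus. That is 0.45 mL for a 15 g mouse.
4. Mount the window 24 hours later. Together, these two measures extend imaging to about day 12, although the cells are still damaged eventually. Don't merge the surgeries, since part of the gain may come from separating them.
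5. Begin recording on days 3–4, once the mice have recovered. Imaging this early works, though it hasn't been shown to give better recordings than waiting. Average about 40 puffs per lip, and keep the animals awake, because anesthesia eliminates the responses.
6. Inspect the axons 2–3 days after the last session, especially the baskets around Purkinje somata. Airpuff responses together with bleb-free axons tell you the approach is working.

Plan recovery and training backward from the deadline. My suggested starting schedule, which still needs testing, is to habituate before surgery and finish by day 10, or day 5 if you omit mannitol. Pilot whichever version you choose, and if damage arrives earlier, end recording 2–3 days before it.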